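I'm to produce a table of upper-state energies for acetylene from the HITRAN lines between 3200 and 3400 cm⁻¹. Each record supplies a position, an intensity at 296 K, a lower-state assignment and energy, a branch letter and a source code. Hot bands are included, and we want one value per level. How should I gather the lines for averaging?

Whatever sorts these records into groups will decide the result, and the obvious key is a label that I've inherited. A record can have excellent numbers under the wrong name, and an average will absorb it without complaint.

Here the branch letter fixes upper J. If it makes J one too high, E″ + ν lands about 2BJ below the level it supposedly measures, and I'd tabulate a blend of different states.

Standard databases can fail this way. Roughly two fifths of fully assigned main-isotopologue HCN lines in HITRAN2020 have wrong branches, for unknown reasons, with positions, intensities and lower states intact. For acetylene that's only grounds to check.

So I'll trace the parent list through the source codes and pair lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two. Where upper labels disagree, I'll choose the allowed level whose trusted energy reproduces E″ + ν, correct branch and parity, and only then form the groups.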